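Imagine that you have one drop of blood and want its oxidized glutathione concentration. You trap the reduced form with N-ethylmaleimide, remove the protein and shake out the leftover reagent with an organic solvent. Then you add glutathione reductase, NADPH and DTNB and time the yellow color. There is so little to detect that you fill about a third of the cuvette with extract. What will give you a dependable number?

Choose that solvent carefully, because some follows your sample into the cuvette, where it seems to inhibit the enzyme. Reach for the usual dichloromethane and you lose about half your rate. Chloroform and ethyl acetate take even more. Can you extract the standards too? Yes, and you should, but that only fixes the bias, and your signal stays small. So use octanol, which hardly dissolves in water. Wash three times with five volumes, throwing away the top layer each time. You keep about 95% of the rate, with nothing to evaporate.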